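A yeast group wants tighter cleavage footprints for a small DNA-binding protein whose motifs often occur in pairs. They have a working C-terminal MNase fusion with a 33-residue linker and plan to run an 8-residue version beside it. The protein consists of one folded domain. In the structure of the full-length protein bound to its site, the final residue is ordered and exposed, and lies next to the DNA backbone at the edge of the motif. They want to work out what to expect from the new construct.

Each cut records a place that the nuclease could reach from its attachment point. The possible positions therefore follow from three things: where the protein's terminus sits, how much it moves, and how far the linker and enzyme extend.

Shortening the linker changes only the third. When another domain holds the terminus far from DNA, the lost length may prevent cutting altogether. When the terminus ends a long flexible tail, the tail supplies most of the movement and the pattern hardly changes. Such proteins should keep the long linker.

Here the terminus is fixed, exposed and already beside the backbone. There is no intervening domain to bridge and no tail adding slack. The linker therefore supplies most of the freedom, and reducing it is a reasonable way to confine the cuts.

The group should build the 8-residue fusion as planned. As with any new strain, they confirm calcium-dependent cleavage and sample at 10–60 seconds. They then compare the two fusions' normalised, free-MNase-subtracted profiles at isolated, oriented motifs to measure how much narrowing they gained.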